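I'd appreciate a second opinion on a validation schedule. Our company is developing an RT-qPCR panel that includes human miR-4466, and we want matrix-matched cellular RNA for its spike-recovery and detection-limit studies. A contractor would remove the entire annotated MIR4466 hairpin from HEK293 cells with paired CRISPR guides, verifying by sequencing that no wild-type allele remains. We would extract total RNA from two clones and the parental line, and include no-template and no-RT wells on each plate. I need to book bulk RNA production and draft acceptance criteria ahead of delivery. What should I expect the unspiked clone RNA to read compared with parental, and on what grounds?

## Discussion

The natural expectation is that deleting every copy of the hairpin removes the mature miRNA, leaving the clones at blank level. For the signal to persist, something else would have to supply it. A surviving allele is addressed by sequencing, and inherited miRNA should dilute away during clonal expansion. That leaves the question of whether the parental signal comes from this locus at all.

Here the identity of the target worries me. Annotated miR-4466 is only about 18 nucleotides long and consists almost entirely of G and C. A sequence that short and simple gives an assay little to discriminate with. Total RNA contains enormous amounts of similar GC-rich sequence, notably in the expansion segments of 28S ribosomal RNA and the spacers of its precursor. Fragments of these could be tailed or primed and then amplified, and even inefficient recognition could outweigh a weakly expressed miRNA. I cannot name an exact matching fragment, but this seems more plausible to me than HEK293 cells making enough authentic miR-4466 to dominate the reading.

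The planned controls would not distinguish these accounts. Cross-reacting RNA needs both sample and reverse transcriptase, so no-template and no-RT wells could stay clean. Both clones would share that background, so their agreement would not settle its source either.

I therefore expect the unspiked clones to read close to parental, with little or no Cq shift despite a correct deletion. I think that is more likely than not, though I am less sure that ribosomal RNA is the source, and labs have had mixed results on whether signals like this persist once the annotated hairpin is removed. I would hold the bulk booking until a small preparation from each clone has been compared with parental in the actual assay. Meanwhile, draft the criteria without requiring an undetectable clone signal, calculating recovery above the measured baseline and making use of this RNA for detection limits conditional on its proving blank.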